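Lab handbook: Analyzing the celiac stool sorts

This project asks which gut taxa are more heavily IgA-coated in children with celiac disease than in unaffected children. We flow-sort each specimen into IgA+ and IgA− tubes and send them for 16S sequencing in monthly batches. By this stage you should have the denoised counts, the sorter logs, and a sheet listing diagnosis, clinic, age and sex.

1. Save rel_depth = log2(IgA+ reads / IgA− reads) for each child before rarefying. This is the essential step, because unequal starting depths can influence scores even once totals match.

2. Graph it by diagnosis and batch. If the diagnoses occupy nearly separate ranges, request resequencing, since adjustment cannot distinguish depth from disease.

3. Rarefy, filter sparse taxa within batches, and calculate −(log pos − log neg) / (log pos + log neg). Use relative abundances plus a pseudocount so that zeros can be logged.

4. Assess rel_depth and batch by Euclidean PERMANOVA, then diagnosis after both, shuffling within batches. Evidence on the depth effect is limited, so we measure it ourselves.

5. Model each taxon as index ~ diagnosis + rel_depth + batch + clinic + age + sex. Omitting rel_depth could fake or mask a celiac association. Apply false discovery correction and bootstrap the hits, as the scores are not normal.

6. Refit without rel_depth and keep both results. Compare the imbalance with the sorter logs, because it might partly reflect true coating.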